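How much does a product's name tell me? Medium from blood cells treated with alpha-1-antitrypsin damps an inflammatory signal with some commercial preparations and hardly at all with others, probably because purification determines whether one sulfur group is free.

With fucoidan, a seaweed polymer, even identity can fail: a powder may give a plausible molecular weight yet contain none that is detectable. Both times, a supplier's peculiarity gets reported as a property of the substance.

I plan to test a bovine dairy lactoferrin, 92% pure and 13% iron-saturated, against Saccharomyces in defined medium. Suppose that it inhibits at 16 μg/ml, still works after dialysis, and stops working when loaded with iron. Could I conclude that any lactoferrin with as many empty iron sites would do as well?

I too would be generalising from one manufacturer's material. Empty sites would be my version of that plausible molecular weight. Antitrypsin is the closer match, though, since the protein is genuine and its condition is what needs checking.

I'd risk greatly overrating purer products. The evidence is thin, but intact lactoferrin can stay about 16-fold weaker than fragment-rich powder even with less iron bound, probably because fragments are more potent. My controls wouldn't exclude them: dialysis may retain fragments, and iron-loaded protein resists cleavage, which may limit peptide release.

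So I'll add an intact product and compare the two by SDS-PAGE at 2 and 100 μg per lane. I'll test each untreated, depleted and loaded, with protein remeasured, up to 1,024 μg/ml, and judge the source effect from the depleted pair.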